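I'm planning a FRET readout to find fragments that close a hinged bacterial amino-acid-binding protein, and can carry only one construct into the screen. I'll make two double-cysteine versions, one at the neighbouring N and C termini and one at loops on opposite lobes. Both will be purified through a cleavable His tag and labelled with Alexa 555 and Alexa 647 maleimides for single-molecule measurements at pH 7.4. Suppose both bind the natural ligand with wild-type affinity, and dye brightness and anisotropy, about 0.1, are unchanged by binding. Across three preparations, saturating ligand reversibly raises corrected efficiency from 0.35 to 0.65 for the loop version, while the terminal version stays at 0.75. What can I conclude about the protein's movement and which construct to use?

The loop version moves from 0.35 to 0.65, reversibly and in three preparations. With an unchanged Förster radius, that means the dye separation shrinks by about a fifth, or roughly one nanometre if the radius is near five. The terminal version stays at 0.75, so I need to understand why the two disagree.

One construct could have been crippled by its cysteines or dyes, but both bind with wild-type affinity, which argues against misfolding or a jammed hinge. Ligand could alter a dye's surroundings and imitate movement, but brightness is unchanged. Dye reorientation is also a poor explanation, since anisotropy stays near 0.1, indicating largely free rotation. The tag and purification are shared. Random labelling swaps donor and acceptor between sites, which might broaden the peaks but should not create a reversible shift. Nor is 0.75 so close to the ceiling that a comparable distance change would be hidden.

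What remains is where the dyes sit. The loop pair spans the two lobes, whereas neighbouring termini probably belong to the same lobe, as is common in this fold. A lobe can swing a long way while two points on it keep their spacing. The flat terminal signal is therefore what I would expect from hinge closure, and the two results do not conflict. It shows only that this particular distance changes little, without establishing that the whole lobe is rigid.

The loop result supports the lobes approaching each other when ligand binds. One distance cannot give a hinge angle, exclude some twisting, or tell me whether binding precedes closure. The screen needs none of those answers, only a signal that distinguishes open from closed.

I would take the loop construct into the screen and read its response as ligand-induced closure, and I am confident in both decisions. I would include ligand-free and saturated references in each run, and check that hits leave each dye's intrinsic brightness unchanged, because concentrated fragments may fluoresce or quench where the natural ligand does not.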